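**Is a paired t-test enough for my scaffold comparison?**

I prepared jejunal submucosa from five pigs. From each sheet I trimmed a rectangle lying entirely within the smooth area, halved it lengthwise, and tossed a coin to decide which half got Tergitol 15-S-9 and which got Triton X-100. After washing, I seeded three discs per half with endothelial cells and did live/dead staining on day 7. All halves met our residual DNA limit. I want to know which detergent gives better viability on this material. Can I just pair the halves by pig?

**Best answer**

Yes, pairing by pig is right here.

Lengthwise halves cause trouble when they come from the full width of the gut. Pig jejunal submucosa has smooth and wrinkled regions lying side by side, so that cut can hand each detergent a different material. Endothelial viability after a week can be tens of percentage points higher on smooth tissue, enough to reverse a ranking even when residual DNA matches. But you took each rectangle from within the smooth area. Both detergents received the same kind of tissue, and your coin took care of allocation.

Average the three discs from each half, then subtract Triton from Tergitol for each pig. Calculate the mean and standard deviation, s, of those five differences. Your test statistic is t = mean/(s/√5), with four degrees of freedom, and the 95% confidence interval is mean ± 2.776 × s/√5. Plot the differences too, so readers can see whether the pigs agree. Report the answer as applying to smooth jejunal submucosa. You have no need to recut anything.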